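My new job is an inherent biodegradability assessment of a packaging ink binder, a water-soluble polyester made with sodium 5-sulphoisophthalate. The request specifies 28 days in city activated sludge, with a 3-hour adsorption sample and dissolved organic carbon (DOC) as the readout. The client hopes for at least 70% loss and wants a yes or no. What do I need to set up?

The sulphoisophthalate stands out. That monomer disappears in Zahn-Wellens tests without notable oxygen uptake, and a soluble sulfonated polyester can exceed 70% DOC removal while oxygen shows only about a third biodegraded. A clean 3-hour sample won't protect me, because it cannot see carbon leaving solution afterwards.

So I need oxygen uptake and DOC from one set of bottles. I'll use sealed pressure-sensor bottles with NaOH traps, washed sludge at 100 mg/L and binder at 30 mg/L DOC. The headspace has to cover the binder's demand plus 1–1.3 mg oxygen per mg solids, or I could cause a low result myself. Duplicates, blanks, benzoate and toxicity controls go in together, in the dark at 22–25 °C. I'll centrifuge and filter the day-0 and day-28 DOC samples.

Biodegradation will be test uptake minus blank uptake, divided by the binder's measured chemical oxygen demand. I'll label DOC loss as removal however high it is, and the client gets a yes only if the oxygen result reaches 60%.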